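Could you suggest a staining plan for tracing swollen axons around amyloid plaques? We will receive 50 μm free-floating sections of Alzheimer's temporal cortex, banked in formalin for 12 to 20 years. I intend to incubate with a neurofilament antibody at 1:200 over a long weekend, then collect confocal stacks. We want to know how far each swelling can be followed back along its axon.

The years in formalin matter most here. In human brain stored that long, some antibodies label dimly or only near the surface after one incubation, so an axon could seem to end where the staining ends. Repeating the primary improves labeling across the section and in depth, and two rounds make some neurofilament antibodies usable without retrieval or clearing.

Lower autofluorescence first by putting sections in PBS under a 30-watt ultraviolet lamp for 18–24 hours. Incubate a pilot section at 1:200 for 72 hours at 4 °C in PBS with 0.3% Triton X-100 and 2% horse serum, then wash and add secondary. If axons are clear throughout, keep that schedule.

If they are faint, hold on to both tissue and antibody. Give adjacent sections one round or three, using fresh primary at 1:200 each time and secondary only at the end. Include a no-primary control, and image the surface and middle with identical settings. Trace with three rounds if axons stand out better from background, and otherwise try retrieval or another antibody.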